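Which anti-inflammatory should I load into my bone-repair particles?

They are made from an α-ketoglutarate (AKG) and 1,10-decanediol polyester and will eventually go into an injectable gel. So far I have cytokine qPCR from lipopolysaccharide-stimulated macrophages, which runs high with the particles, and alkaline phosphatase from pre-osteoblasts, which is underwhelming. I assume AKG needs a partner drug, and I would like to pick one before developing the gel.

Change the diol before adding a drug, because decanediol may explain both readings. It is released alongside AKG, and its particles can heighten inflammation and hold back osteoblasts. Cell tolerance matters more here than slow degradation.

Polymerize equimolar AKG and 1,8-octanediol (120 °C, vacuum, 36 hours), and keep the particles small. Expect better differentiation with little cytokine change, though no active suppression of inflammation. Evidence is sparse, so repeat both assays against untreated, diol-only and size-matched PLGA controls, including unstimulated macrophages. Then decide whether you still need a drug.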